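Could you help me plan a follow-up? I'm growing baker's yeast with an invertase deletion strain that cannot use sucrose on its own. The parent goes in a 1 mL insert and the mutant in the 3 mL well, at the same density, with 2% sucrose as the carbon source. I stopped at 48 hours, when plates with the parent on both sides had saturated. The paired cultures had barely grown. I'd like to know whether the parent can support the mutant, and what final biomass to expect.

Run a series of strain ratios and sucrose concentrations, and follow each culture until it plateaus. Your single endpoint cannot distinguish delay from lost yield.

Your mutant fraction is mutant density times volume, divided by total cells on both sides: 3/(3 + 1) = 0.75. That many consumers can drain the sugar the parent releases. In Bacillus on protein, similar fractions can halt both partners. Results from other labs are mixed, though, and some fungal mixtures catch up or even outyield pure producers, so test your yeast directly.

Put the parent in the well, which gives 0.25 at equal densities and a better chance of rescue. Keep that layout and adjust inocula to fractions of 0, 0.1, 0.25, 0.5 and 0.75, trying 0.1%, 0.5% and 2% sucrose.

Include matching parent inocula opposite sterile medium to separate suppression from dilution, and pairings on glucose, where both should grow.

Report total plateau biomass, time to plateau, and final divided by initial mutant fraction. The mutant can gain share even in a poor harvest.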